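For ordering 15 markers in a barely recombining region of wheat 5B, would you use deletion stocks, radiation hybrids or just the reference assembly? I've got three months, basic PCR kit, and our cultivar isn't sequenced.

I'd use deletion stocks, with the reference assembly supplying the finer order. First BLAST your markers against Chinese Spring and several other chromosome-scale wheat assemblies. If they agree, that order probably holds in your cultivar, although inversions or introgressions could explain the low recombination.

Request the 5B deletion lines now from Kansas State's WGRC or NBRP Japan, plus Chinese Spring, nullisomic 5B and ditelosomic controls. Check that each marker amplifies in Chinese Spring but not the nullisomic, then score presence or absence with an internal PCR control. Make sure the losses are nested across lines, since an occasional stock retains sequence from beyond its listed breakpoint. Expect only a few bins, possibly one, with no order within them.

Radiation hybrids resolve more, but making a panel won't fit into three months. They're worthwhile if the assemblies disagree and someone can send existing panel DNA, though only a panel from your cultivar would test its own order.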